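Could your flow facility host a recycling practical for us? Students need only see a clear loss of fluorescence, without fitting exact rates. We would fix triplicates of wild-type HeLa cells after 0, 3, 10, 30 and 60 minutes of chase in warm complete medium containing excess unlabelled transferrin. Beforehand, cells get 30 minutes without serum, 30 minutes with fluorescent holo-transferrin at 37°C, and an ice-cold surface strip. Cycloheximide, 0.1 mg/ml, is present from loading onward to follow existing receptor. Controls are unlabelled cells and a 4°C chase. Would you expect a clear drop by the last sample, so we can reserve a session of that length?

The transferrin chase relies on a well-defined cycle. Iron-loaded transferrin enters with its receptor, gives up its iron in acidic endosomes, returns to the surface and dissociates at neutral pH. Wild-type HeLa cells are a standard setting for this assay, and 30 minutes of loading should fill both early and recycling endosomes. Loss typically has a half-time of roughly 10 to 20 minutes, so an hour allows several half-times even with a short lag as the cells rewarm.

Cycloheximide is the addition that might disturb this, because the usual timing assumes intact trafficking machinery. However, exposure totals only about 90 minutes, while the receptor and the core recycling proteins last many hours. Each round of recycling reuses existing protein. A modest slowing could matter if the students were fitting rate constants, but it would be unlikely to hide the large difference between the first and last samples.

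Recapture of released label could flatten the curve, but the excess unlabelled transferrin competes that away. Surface-bound label could confuse the starting value, but the cold strip removes it while trafficking is paused. Unlabelled cells establish the autofluorescence floor, and the 4°C chase should stay bright, showing that the loss needs active membrane traffic. Fixation stops each sample at its intended time, so queuing for the cytometer will not extend the chase. The 3-minute sample may look much like the starting one, which is normal.

Yes, I would expect a clear drop by 60 minutes, and probably by 30. Keep the protocol as written and reserve the session around the one-hour chase, with the preceding hour of starvation and loading and the sample reading on either side of it.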